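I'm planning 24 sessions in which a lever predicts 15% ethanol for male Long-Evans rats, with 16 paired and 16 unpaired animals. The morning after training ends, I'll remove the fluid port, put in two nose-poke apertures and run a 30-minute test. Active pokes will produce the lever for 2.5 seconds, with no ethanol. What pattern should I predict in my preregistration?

You will be asking for a choice between two devices on the day the animals first meet them. Counts taken then mix investigation, trial-and-error learning and interest in the outcome, so they can understate that interest. Your paired rats may therefore favor the active aperture no more than the unpaired rats do, even if the lever is capable of reinforcing poking. Your controls protect against a false positive, but would leave you reporting this miss as a failed prediction.

With an ethanol cue, preference can be absent at first, show in tests two and three and then fade, or wait until test four. It may also be limited to sign-trackers, the animals that engage the lever in training. Nobody has established whether exploration or gradual learning causes the lag, and it can persist after brief habituation. Nor is it universal: it comes from one laboratory, and others using food cues commonly need just one session. You will have to establish your own time course.

I would extend the plan to four daily unrewarded tests and predict an effect within that window, without promising it on the first day. Define the effect as the paired group's active-minus-inactive score minus the unpaired group's. Register your sign-tracker criterion, a comparison of those rats with the other paired rats, and an analysis of group, aperture and session together, with correction for multiple tests.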